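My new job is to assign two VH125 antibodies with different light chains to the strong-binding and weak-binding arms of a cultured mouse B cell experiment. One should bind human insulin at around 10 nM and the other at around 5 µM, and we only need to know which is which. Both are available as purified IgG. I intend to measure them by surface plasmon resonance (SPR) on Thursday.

These antibodies will end up as membrane receptors, so I should think about whether soluble IgG can answer the question. It can mislead when candidates are close. For one pair of nanomolar VH125 clones, the one that looks about twofold weaker by SPR holds insulin roughly ten times longer as IgM on immature B cells. If I were picking between such neighbors, my best bet would be to compare occupancy and retention on cells with equal receptor levels.

But 5 µM divided by 10 nM is 500. In this heavy-chain family, a gap of hundreds-fold keeps its order both on the instrument and on cells. I am also not being asked how long either receptor holds insulin. A cell comparison would cost extra work and give me the same two labels, so ordinary SPR will do.

First, I'll check the concentration and quality of both IgGs. I'll capture each at a similar, modest density and keep a reference surface without insulin-binding antibody.

Next, I'll inject human insulin in a dilution series, using the same buffer and temperature for both. The series must run from below the expected nanomolar dissociation constant to above the micromolar one, or the weak clone could pass for a nonbinder. I'll include buffer blanks and repeat one concentration to check that the surface is stable.

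Then I'll subtract the reference and blank responses. Where the kinetics are resolved, I'll calculate KD = koff/kon. If the weak clone equilibrates too quickly for that, I'll fit its plateau responses to R = Rmax × C/(KD + C), where C is the insulin concentration and Rmax is the saturating response.

I'm keeping Thursday's booking. The nanomolar antibody will go into the strong-binding arm and the micromolar antibody into the weak-binding arm.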